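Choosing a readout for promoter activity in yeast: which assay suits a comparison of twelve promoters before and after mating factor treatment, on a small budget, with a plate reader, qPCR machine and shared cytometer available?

I'd fuse each promoter to a fast-maturing GFP, integrate single copies at one locus in a MATa bar1 strain, and use the cytometer. It costs little per sample and lets you correct for pheromone enlarging cells and raising GFP per cell regardless of promoter.

1. Grow three transformants per promoter to early log phase in synthetic medium.
2. Treat with 100 nM alpha-factor or vehicle for 90 to 120 minutes.
3. Sonicate briefly and collect 10,000 cells, including shmoos.
4. Subtract treatment-matched background, divide by side scatter and report raw and corrected fold changes in medians.

Include untagged cells, FUS1 as a positive control and two constitutive promoters such as ACT1 and PGK1, whose corrected fold changes should be near one. Confirm hits by RT-qPCR.

For a one-off comparison, or if you expect repression that stable GFP would hide, choose RT-qPCR at 0, 15 and 30 minutes, which also avoids cloning. The plate reader suits strong promoters, although shmooing distorts OD normalization.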